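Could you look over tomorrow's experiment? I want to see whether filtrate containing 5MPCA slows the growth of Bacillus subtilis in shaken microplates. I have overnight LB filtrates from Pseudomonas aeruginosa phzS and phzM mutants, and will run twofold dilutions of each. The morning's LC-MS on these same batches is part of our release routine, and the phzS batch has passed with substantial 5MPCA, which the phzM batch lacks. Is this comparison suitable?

Go ahead with both filtrates. Trouble arises when 5MPCA is assumed from the genotype, because phzS mutants of at least one P. aeruginosa strain accumulate hardly any in overnight LB. That is why the usual default is E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Outcomes vary by lab, so either source needs an LC-MS check, and yours has already passed on the batch you will use. The phzM filtrate controls for other secreted products. Run the paired dilutions and compare growth at matching strengths.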